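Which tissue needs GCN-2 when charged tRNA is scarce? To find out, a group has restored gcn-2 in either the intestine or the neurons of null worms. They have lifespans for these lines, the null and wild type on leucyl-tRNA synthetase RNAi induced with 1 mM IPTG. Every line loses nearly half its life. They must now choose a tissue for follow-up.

Rescue is measured against the gap between wild type and null. That gap reflects the damage GCN-2 offsets. Without knockdown there is little to offset, while overwhelming knockdown can kill regardless of protection. Any gap should therefore be clearest in between, and these data cannot yet identify a tissue.

Pilot 0.1, 0.25 and 1 mM IPTG, seeking a wild-type loss, 1 − (RNAi mean lifespan / empty-vector mean lifespan), near 0.15–0.20. This target is provisional, so confirm that the null now dies earlier. Then compare the rescue lines at that dose.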